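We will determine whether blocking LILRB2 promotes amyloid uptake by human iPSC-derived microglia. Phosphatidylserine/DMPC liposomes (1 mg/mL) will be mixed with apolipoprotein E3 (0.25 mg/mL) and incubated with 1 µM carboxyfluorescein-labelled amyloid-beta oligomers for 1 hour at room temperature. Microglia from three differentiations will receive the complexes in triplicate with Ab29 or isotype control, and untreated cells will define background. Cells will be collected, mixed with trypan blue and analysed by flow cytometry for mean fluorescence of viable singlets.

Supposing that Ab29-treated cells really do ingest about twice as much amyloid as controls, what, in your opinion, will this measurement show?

Let's split each cell's signal into autofluorescence, internal amyloid and surface amyloid that escapes quenching. Untreated cells let us subtract the first, so we start with the last.

Trypan blue quenching was worked out on fluorescein-labelled yeast and bacteria, and it relies on the dye getting close to the label. Could our liposomes shield it? We add amyloid to preformed vesicles, so most of the label should stay on their outer faces or in solution, where trypan blue can reach it. Some may be buried in aggregates. If, as a rough illustration, the surviving surface signal were a fifth of the control's internal signal in both arms, we would see 2.2/1.2, or about 1.8-fold. To pull us down to 1.5-fold, it would have to equal the whole internal signal even after quenching, which is unlikely in actively phagocytic microglia.

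The method also needs ingested label to stay visible. Carboxyfluorescein dims in acidic endosomes and lysosomes, and label can be lost as the peptide is digested, so we will undercount uptake. But both arms have the same cells, cargo and timing, so a similar fractional loss cancels in the ratio. Ab29 would have to halve the brightness per ingested molecule to hide a doubling, and nothing here suggests so large a change in trafficking.

We should therefore see roughly twice the background-subtracted mean fluorescence with Ab29 as with isotype, perhaps slightly less. We should give the background cells the same trypan blue treatment, and read the result as relative uptake.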